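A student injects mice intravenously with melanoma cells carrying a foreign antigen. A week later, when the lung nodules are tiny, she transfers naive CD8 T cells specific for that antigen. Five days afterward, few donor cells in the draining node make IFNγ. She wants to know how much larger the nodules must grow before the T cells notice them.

**1. Does her result show that the nodules went unnoticed?**

No. Even small, established nodules can supply enough antigen to activate naive cells, which then mostly fail to become IFNγ producers. IFNγ alone cannot distinguish this incomplete differentiation from ignorance, and waiting for bigger tumors is unlikely to help.

**2. What should she measure?**

She should stain for CD69 at 24 hours, using tumor-free recipients as the baseline. In parallel mice, she should measure dye dilution and IFNγ five days after transfer, following five hours with peptide. Baseline CD69 suggests ignorance. Raised CD69 and division with little IFNγ suggest incomplete differentiation. Findings vary among laboratories and antigens, so she needs this check in her own model.

**3. Would a strong response one day after seeding mean that tumor progression causes the later failure?**

No. That response is only a positive control, probably boosted by dying injected cells. The failure can occur without progressive growth or nodal invasion. She can test this by adding a stable, noninvasive line and assaying nodes for tumor transcripts on transfer and harvest days.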